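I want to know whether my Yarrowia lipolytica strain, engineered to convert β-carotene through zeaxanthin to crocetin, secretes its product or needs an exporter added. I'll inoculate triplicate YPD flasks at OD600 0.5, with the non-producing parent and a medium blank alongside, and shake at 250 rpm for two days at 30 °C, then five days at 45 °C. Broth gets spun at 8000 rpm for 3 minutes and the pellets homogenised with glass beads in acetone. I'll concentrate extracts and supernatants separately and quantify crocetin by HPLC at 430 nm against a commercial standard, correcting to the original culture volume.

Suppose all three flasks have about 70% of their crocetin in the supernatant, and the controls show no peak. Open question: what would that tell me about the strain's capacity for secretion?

Let's follow the cells through each step. Two days at 30 °C give us a dense, healthy culture. The shift to 45 °C may suit a pathway enzyme, but Yarrowia lipolytica generally stops growing in the mid-thirties. Five days about ten degrees beyond that should kill most cells and make their membranes leaky. Crocetin, a small diacid that becomes more soluble as spent YPD turns neutral or alkaline, can then escape without a transporter. Explaining 70% would require widespread damage, which is just what we expect. Released enzymes might even make some crocetin outside the cells.

Next we spin and extract. Lipid droplets and fine debris from damaged cells can stay in the supernatant and carry pigment with them, while neat acetone may recover ionised crocetin poorly from the pellet. Both would inflate the outside share, though probably less than the heat does. Our clean parent and blank show that the peak depends on the engineered pathway, but cannot show how it got outside.

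So we would know that about 70% of the recovered crocetin is extracellular after this process, most likely through leakage. That is useful for harvesting, but it leaves open whether living cells secrete it or need an exporter. To find out, we should keep parallel flasks at 28 to 30 °C and sample before and shortly after the shift, measuring both fractions alongside propidium iodide staining, viable counts and spike recovery. Crocetin accumulating outside intact cells would support secretion, whereas release that tracks membrane damage would indicate leakage.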